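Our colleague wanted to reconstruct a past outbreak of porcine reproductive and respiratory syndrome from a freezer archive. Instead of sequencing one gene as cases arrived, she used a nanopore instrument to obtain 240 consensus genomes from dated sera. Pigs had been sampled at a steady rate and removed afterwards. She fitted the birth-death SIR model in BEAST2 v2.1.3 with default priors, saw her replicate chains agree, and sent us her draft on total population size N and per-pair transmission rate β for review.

Published as it stands, the draft could describe about five times too many pigs, with transmission between any pair about ten times too slow. Agreement between chains does not exclude this, and fixing the topology does not cure it. Whichever instrument reads the genomes, early growth reflects βN, so opposing errors partly cancel. Why they run in this direction is unknown.

She should retain her removal and sampling rates, where BEAST2 does better, and re-estimate N and β by approximate Bayesian computation with a tree-shape kernel:

1. Infer a bifurcating maximum-likelihood tree, then root and time-scale it with the serum dates.
2. For each parameter proposal, simulate about ten SIR trees and prune them randomly to 240 tips.
3. Ladderize all trees and divide each tree's branch lengths by their mean.
4. Obtain similarity K by summing Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one per tree. Here d² sums the squared differences between corresponding child branch lengths. Tips and mismatched child configurations have Δ = 0. Begin with λ = 0.35 and σ = 2.
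5. Average K(A,B)/√[K(A,A)K(B,B)] over the observed-versus-simulated comparisons to get k.
6. Accept proposals with probability min(1, exp[2(k_new − k_old)/τ]), including prior and proposal ratios unless priors are uniform and proposals symmetric.
7. Continue for about 10,000 steps, with τ = 0.01 + 0.01·exp(−0.0025t) at step t, lowering τ if scores barely vary.

She should then plot N against β for both methods. Similar products, with BEAST2 at higher N and lower β, would fit this bias. The draft should also state the assumptions of even mixing, constant sampling, no transmission after sampling, and branching at transmission times.

Support for this advice is limited and other labs' findings are mixed. She should measure both pipelines' errors on simulated alignments resembling her archive, and avoid fixed correction factors.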